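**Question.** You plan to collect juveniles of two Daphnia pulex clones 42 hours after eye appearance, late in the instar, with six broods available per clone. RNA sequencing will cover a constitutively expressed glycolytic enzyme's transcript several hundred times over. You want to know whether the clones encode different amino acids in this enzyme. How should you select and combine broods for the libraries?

**Model answer.** Sequencing error is the obvious concern, but coverage in the hundreds separates random miscalls from inherited alleles.

Collection at a fixed time near a developmental transition also invites thought, since equally old animals may have advanced to different points. Daphnia broods can split into molt sub-stages at this age, and if one clone lagged, its premolt genes would seem weakly expressed. A comparison of expression would therefore need phase matching with kkv and nvd1.

That error, however, requires a conclusion drawn from transcript abundance. This question concerns the inherited sequence of a transcript present throughout the cycle. The broods may well differ in phase, but approaching a molt cannot change which alleles they carry.

Take any broods that give good RNA and pool them by clone. Sequence the pools, call variants across the coding region, and compare the translated alleles, without staging or excluding broods for phase.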